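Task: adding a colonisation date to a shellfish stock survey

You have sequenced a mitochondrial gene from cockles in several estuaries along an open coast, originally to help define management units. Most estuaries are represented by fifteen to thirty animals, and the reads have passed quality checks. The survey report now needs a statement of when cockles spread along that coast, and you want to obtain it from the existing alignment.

Look at the mismatch distributions, both by estuary and pooled, before quoting any expansion time. These histograms of pairwise differences may contain two peaks away from zero. Arlequin's spatial expansion model can describe only one, yet may go unrejected. Its τ then either understates the older event's age or omits the younger event, and estuaries with a common past appear to disagree.

**Check**

1. Run the model for each variable estuary sample containing at least ten sequences. Plot expected over observed values and mark any ignored peak.
2. Combine estuaries unless a major barrier separates them, regardless of differentiation. A single sample may lack a peak by chance. Trust a combined peak only if it also turns up within estuaries, as structure can generate one.
3. If a single nonzero peak is consistent and well fitted, keep τ and its bootstrap interval. If two keep appearing, or the estimates split into two clusters, do not take their mean.

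**Resolve**

4. Model both one and two expansions in a spatial coalescent simulator such as SPLATCHE, altering it if required. Try 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, then adjust for cockles. For two expansions, move about 50 founders from the filled grid to an empty one. Match your sampling and derive the timings from your peaks.
5. Lay the data over each scenario's mean and 95% envelope from 1,000 runs. See whether single runs mimic the differences between estuaries. Nonsignificant neutrality tests do not exclude a double expansion.
6. For each supported peak, calculate years = mode × g/(2μL). Here g is years per generation, μ is mutations per site per generation, and L is alignment length. Give the spread across estuaries and credible rates.

**Caution**

The two-expansion interpretation has had little validation, so label it provisional. The peaks might instead date lineage divergence through old subdivision or secondary contact. Check haplotype maps for contact zones and seek nuclear evidence.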